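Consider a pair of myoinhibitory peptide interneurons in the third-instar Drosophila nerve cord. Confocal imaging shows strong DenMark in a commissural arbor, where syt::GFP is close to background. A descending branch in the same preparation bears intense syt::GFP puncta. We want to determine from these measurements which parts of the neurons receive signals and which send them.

Start with what produces the fluorescence. Let D and C be the local numbers of dense-core and clear vesicles. Ignoring background and surface label, the signal is approximately S = aD + bC, where a and b are the reporter's brightness per vesicle of each type.

Classical synaptic output depends on C. Low S implies low C only if b is large enough. But a peptide-rich descending branch can shine through aD alone, even when b is nearly zero. Its puncta therefore cannot validate the commissural negative.

Separating the pools requires further measurements. Peptide staining locates D, while nsyb::GFP appears better able to reveal C. Compare both with the original markers in traced single cells. DenMark plus nsyb::GFP puncta without peptide suggests input and synaptic output. DenMark with neither vesicle reporter nor peptide suggests input.

These preferences are inferred from staining in one cell class, so the coefficients are uncalibrated. Settle disputed arbors by serial-section immunogold electron microscopy, requiring clear-vesicle clusters or a dense bar opposite a postsynaptic thickening. From S alone, commissural output is undetermined.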